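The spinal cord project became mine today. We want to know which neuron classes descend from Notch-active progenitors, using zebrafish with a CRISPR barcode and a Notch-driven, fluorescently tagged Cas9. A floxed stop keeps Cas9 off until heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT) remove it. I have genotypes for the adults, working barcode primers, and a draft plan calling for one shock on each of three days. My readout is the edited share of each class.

An intact barcode tells me little unless that cell had its stop removed. Each shock gives a short-lived supply of CreERT2 and probably recombines few cells, so the draft could leave me near the single-shock level of about one barcode in five. Frequent gentle pulses in constant drug can bring that to around four in five without an evident survival cost. I am rewriting the plan as follows.

1. I heat the clutch to 37°C for 35 minutes at 8 hours post-fertilization (hpf), then leave it overnight in 10 µM 4-OHT at 28.5°C.
2. At 24 hpf, I load barcode carriers singly into PCR tubes holding 100 µl of embryo medium with 10 µM 4-OHT.
3. I run 16 thermocycler repeats of 37°C for 25 minutes and 28.5°C for 45 minutes, with the lid unheated. This takes about 19 hours, and I replace the drug after the fourth repeat.
4. Near 48 hpf, I transfer the fish to dishes of 10 µM 4-OHT for four hours at 28.5°C, wash them, and raise the fluorescent ones.

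On day three, I will look for shifted bands in head amplicons and quantify editing by sequencing. Siblings shocked once will show the gain, and siblings cycled without drug should be unedited. The schedule has little validation behind it, so I will also count survivors until day six before committing more clutches.

For specificity, a Notch inhibitor must stay on throughout induction, since a short early block might change nothing. Tissue where the promoter is mostly silent should remain largely intact. Fading fluorescence will tell me when recording ends, perhaps four or five days after induction.

Cycling encourages deletions across several targets, so my cleanup must retain small products, and I will report the unmappable share. Identical edits can arise independently, which is fine for my yes-or-no scoring but would undermine claims about clones.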